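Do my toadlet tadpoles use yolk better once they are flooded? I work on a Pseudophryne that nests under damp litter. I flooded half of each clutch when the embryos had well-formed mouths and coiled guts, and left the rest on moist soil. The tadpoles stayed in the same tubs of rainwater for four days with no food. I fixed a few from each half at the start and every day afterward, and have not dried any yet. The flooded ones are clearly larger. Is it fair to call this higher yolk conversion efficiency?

Those well-formed mouths and coiled guts mean your tadpoles may have been eating. Rainwater tubs can carry microbes, biofilm and debris while looking spotless. Within two days, a larva can have a loaded gut and be passing feces while its sibling on land is still stuffed with yolk. It may be using yolk faster as well, and size won't tell the two apart. Here is what I would do.

1. Arrange the specimens by clutch and age, with the starting samples as your baseline. The earliest days matter most, since visible yolk can be gone by the second.

2. Photograph every animal from underneath through a dissecting microscope, opening the belly wherever pigment blocks the view. Give separate scores for yolk, foreign gut material and feces, using the unflooded siblings as your reference. This is the step that decides what you can claim.

3. Find the first age with signs of ingestion, and confine statements about yolk conversion to earlier ones. If that leaves too little, repeat with rinsed larvae, filtered water and frequent moves to fresh tubs, then inspect the guts again.

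4. For each clutch and treatment, calculate efficiency as dry tissue gained over dry yolk lost. Keep gut contents out of both, taking care because yolk can sit within the coils. Swallowed matter adds weight if undigested and builds tissue if digested, and cleaning the gut fixes only the former. If it provides a fraction f of the gain, efficiency is multiplied by 1/(1 − f).

5. See whether the flooded tadpoles pulled ahead before foreign material appeared. If they did so only later, or the guts are unreadable, write that growth was greater in water and that yolk use and incidental feeding could each contribute.

These are precautions based on qualitative evidence from one species. Finding debris would show that your tadpoles swallowed something, but would not prove that it caused their extra growth.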